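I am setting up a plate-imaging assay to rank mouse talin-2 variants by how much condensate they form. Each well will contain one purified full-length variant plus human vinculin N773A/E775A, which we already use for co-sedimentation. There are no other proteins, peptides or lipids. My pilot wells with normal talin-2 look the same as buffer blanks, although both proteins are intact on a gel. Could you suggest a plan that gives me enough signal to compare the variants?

Condensate appears in wells like these when vinculin opens far enough to engage folded-up talin and join its dimers into a network. Two separate contacts tether vinculin's tail to its head. Your mutant still has one of them, so the reference wells will stay near zero, and a damaging talin variant would look just like a normal one.

The decisive change is to make full-length vinculin with five substitutions: your existing N773A and E775A, plus K944Q, R945Q and K1061Q. You can express it in bacteria with SNAP–His at the C terminus for labelling. Avoid replacing it with D1, as that talin-binding piece produces no condensate.

Next, make sure each talin construct keeps its dimerisation domain, and put them all in one storage buffer so that unequal salt cannot distort the ranking. Combine talin with vinculin first. Then dilute to give 50 mM KCl, 10 mM imidazole at pH 7.5, 0.25% methylcellulose (4000 cP), 0.2 mM ATP, 1 mM DTT, 1 mM EGTA and 1 mM MgCl2, including an oxygen scavenger and allowing for salt from the proteins.

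Calibrate with normal talin-2, taking a one-to-one series from 1 to 6 µM as your first guess. Read total droplet volume after an hour at room temperature, and choose a concentration at which either a rise or a fall would be visible. Confirm that the objects are round, coalesce and regain fluorescence after bleaching. Time the additions so that all wells are read at equal ages.

On each plate, include wild-type vinculin and an A50I version of the fivefold mutant as negatives. Talin lacking its dimerisation domain should give much less signal.

I cannot promise that your mouse preparation will behave identically, so establish these controls before screening. Treat the final ranking as applying to this crowded, low-salt buffer, because cells may behave differently.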